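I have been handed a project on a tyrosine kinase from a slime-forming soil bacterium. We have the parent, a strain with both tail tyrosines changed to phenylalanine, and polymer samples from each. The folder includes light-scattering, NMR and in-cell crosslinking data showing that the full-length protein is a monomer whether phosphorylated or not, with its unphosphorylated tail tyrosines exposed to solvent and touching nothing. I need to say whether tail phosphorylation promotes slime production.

Most people would start by treating the phenylalanine strain as unphosphorylated. Can I? That reading fails when tail hydroxyls help hold a kinase oligomer together. Removing them can then break the same contact that phosphorylation breaks, reversing the apparent effect. But this protein stays monomeric, and its tyrosines have no contact to lose. Phenylalanine is a reasonable mimic here. I will measure polymer per unit biomass in replicate cultures and check kinase abundance as usual. If protein levels are comparable, less slime from the mutant will point to stimulation by phosphorylation.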